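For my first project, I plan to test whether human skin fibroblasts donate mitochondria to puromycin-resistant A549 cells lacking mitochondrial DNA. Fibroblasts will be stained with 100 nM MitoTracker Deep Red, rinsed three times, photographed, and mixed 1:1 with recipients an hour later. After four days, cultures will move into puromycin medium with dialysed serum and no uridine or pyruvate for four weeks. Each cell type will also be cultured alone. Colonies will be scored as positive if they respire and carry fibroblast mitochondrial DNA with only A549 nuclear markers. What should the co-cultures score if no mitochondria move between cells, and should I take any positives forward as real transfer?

I start by imagining that no mitochondria move. The fibroblasts should die in puromycin. The A549 cells resist it, but without mitochondrial DNA they have no working respiratory chain and need supplied uridine and pyruvate. Both are withdrawn, and dialysed serum removes the obvious hidden source. Neither parent should form colonies over four weeks, and the single cultures test that directly.

Could the stain mislead me? MitoTracker can leak from labelled cells and enter neighbours even after rinsing, so red recipients would be poor evidence of transfer. But fluorescence is not part of the score, and dye cannot supply a genome or restore respiration. Any toxicity from staining would tend to cost me colonies, and could not manufacture the required genotype.

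Next I consider unexpected survivors. Fibroblasts might briefly feed the recipients metabolites, but that support ends as they die. A549 cells with residual mitochondrial DNA might recover, but they would carry their own sequence. Fibroblasts escaping puromycin would have fibroblast nuclear markers, as would whole-cell hybrids or mixed colonies, so the nuclear criterion excludes them. DNA from dead fibroblasts could linger initially, but it would be heavily diluted by four weeks of feeding and growth, and adhering debris would not make a colony respire.

A growing, respiring colony with an A549 nucleus and fibroblast mitochondrial DNA therefore needs to have acquired and propagated the donor's mitochondrial genome. That would not tell me whether it arrived through nanotubes, vesicles or transient fusion, but the question is whether transfer happens at all.

Without transfer, I expect the co-cultures to score zero positive colonies. The risk of an artefact satisfying all the criteria is very small, so I would run the experiment as planned and take positives forward as real mitochondrial transfer.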